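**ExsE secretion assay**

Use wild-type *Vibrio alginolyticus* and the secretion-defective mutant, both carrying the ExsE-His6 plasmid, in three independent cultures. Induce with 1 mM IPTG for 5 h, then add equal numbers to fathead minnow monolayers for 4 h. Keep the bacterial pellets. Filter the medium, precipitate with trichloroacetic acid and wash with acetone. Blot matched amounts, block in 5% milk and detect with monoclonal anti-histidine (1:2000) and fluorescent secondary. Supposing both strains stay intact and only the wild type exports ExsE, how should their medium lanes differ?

Precipitating and blotting a supernatant is a method built for bacteria in fairly protein-poor broth. It relies on the exported protein reaching the liquid, being recovered from it and being distinguishable from everything else present. A fish-cell infection tests each assumption.

Type III secretion can deliver ExsE directly into host cells, which might leave little in the medium. To erase the difference, however, nearly all exported protein would have to remain inside those cells or be degraded. Delivery is seldom so tight, the protein is overexpressed, and wild-type V. alginolyticus damages fish cells within hours, releasing their contents. Some ExsE should therefore reach the filtrate.

Any serum in the medium will also precipitate. At 10%, it would supply roughly 3–5 mg of protein per millilitre, limiting how much medium can be loaded. Albumin runs far above a small protein such as ExsE, though, and the burden is equal for both strains. It could weaken or distort the band, making serum-free infection medium preferable, but would not create a strain difference.

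The antibody might also recognise histidine-rich bacterial, serum or fish proteins. Intact bacteria release little, and serum bands would appear in both lanes. Fish proteins could be enriched by wild-type cytotoxicity, but a misleading one would need both to bind the monoclonal appreciably and to migrate with the tagged ExsE in the pellets. That coincidence is unlikely, and an untagged wild-type infection would exclude it.

The wild-type medium lane should therefore show a band at the size of ExsE-His6, while the mutant medium lane should show little or none. Both pellets should contain the protein, possibly more in the mutant, confirming that its empty medium lane reflects failed export rather than failed expression.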